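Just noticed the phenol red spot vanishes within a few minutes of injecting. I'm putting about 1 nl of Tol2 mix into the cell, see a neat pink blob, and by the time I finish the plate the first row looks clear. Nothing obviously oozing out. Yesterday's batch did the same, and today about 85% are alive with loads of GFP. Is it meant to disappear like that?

Yes, that's normal. Phenol red is a small, soluble dye, so it spreads through the cytoplasm within minutes and becomes too dilute to see. It only shows you where the drop went at the moment of injection, and its fading doesn't mean the DNA or mRNA has escaped. With 85% survival and plenty of GFP, your injections are working and I wouldn't change anything.

If you lose track of which embryos you've done, work along the rows in a fixed order and remove any misses as you go. Then just raise the healthy ones with the broadest GFP in the expected tissue, as they're your best prospects for germline transmission.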